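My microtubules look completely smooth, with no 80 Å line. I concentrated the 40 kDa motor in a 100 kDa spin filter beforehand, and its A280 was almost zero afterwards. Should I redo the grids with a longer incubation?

No, a longer incubation won't help, because you almost certainly lost the motor during concentration. A 40 kDa protein passes through a 100 kDa membrane, which explains both the near-zero A280 and the smooth microtubules.

If you kept the flow-through, run it on a gel beside the retentate and starting material. Provided it has stayed cold and is reasonably fresh, you can probably recover the motor with a 10 kDa filter. If neither fraction contains it, it probably stuck to the membrane or precipitated. In that case, start with a fresh aliquot, keep it in its storage salt with some MgADP, and concentrate in short spins, mixing between them. Nucleotide absorbs at 280 nm, so use a matched blank or a Bradford assay.

Before freezing again, do a quick pelleting assay with and without microtubules to confirm that the motor binds. For grids, aim for 20 to 40 µM motor in BRB80 with little added salt, plus 2 mM AMP-PNP if it is a kinesin, and spin out aggregates just before use. Let the microtubules adsorb, then apply motor twice for 30 to 60 seconds each, wicking in between. The 80 Å line should then show in power spectra of individual microtubules, so check a few before committing to a collection.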